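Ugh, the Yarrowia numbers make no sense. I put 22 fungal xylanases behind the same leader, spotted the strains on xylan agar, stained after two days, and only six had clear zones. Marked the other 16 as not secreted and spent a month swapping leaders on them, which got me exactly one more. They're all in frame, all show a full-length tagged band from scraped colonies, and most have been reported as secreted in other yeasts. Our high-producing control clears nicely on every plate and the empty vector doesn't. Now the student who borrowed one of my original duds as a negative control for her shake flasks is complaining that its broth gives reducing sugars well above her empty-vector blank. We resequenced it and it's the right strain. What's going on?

Your plate assay is probably giving false negatives, and that dud may be secreting perfectly well. Even an expressing strain with no zone needs a liquid test before you mark it as not secreted. A high producer only shows that the plate detects lots of activity. If detection is the limit, that would also explain why swapping leaders barely helped.

- Two days on agar may yield too little enzyme, especially with a late promoter such as hp4d. Try four to six days, using her medium.
- The plate pH may be wrong, since Yarrowia shifts it and many fungal xylanases prefer pH 4.5 to 6. Buffer the agar.
- Some enzymes may stay on the wall or diffuse poorly. Wash off the colonies and look underneath.

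First confirm her result using cell-free broth with and without xylan, alongside boiled broth and empty vector. Reducing sugar that rises with time, needs xylan and disappears with boiled broth means enzyme. A cytosolic marker will check for lysis.

Then pause the cloning and grow all 22 originals under her conditions, sampling at 48, 72 and 96 hours. Assay supernatants and washed cells by DNS on 1% beechwood xylan, starting at pH 5 and 40 °C, and blot both fractions, since scraped colonies can't show location. Compare equal culture equivalents, because a trace of a very abundant enzyme in concentrated broth may just be leakage.

Active broth holding a clear share of the enzyme, without lysis, means you can keep the original construct. Plenty of tag in inactive broth points to assay conditions, folding or glycosylation. Only those retained in the cells need more secretion work, starting with lower expression or cooler growth.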